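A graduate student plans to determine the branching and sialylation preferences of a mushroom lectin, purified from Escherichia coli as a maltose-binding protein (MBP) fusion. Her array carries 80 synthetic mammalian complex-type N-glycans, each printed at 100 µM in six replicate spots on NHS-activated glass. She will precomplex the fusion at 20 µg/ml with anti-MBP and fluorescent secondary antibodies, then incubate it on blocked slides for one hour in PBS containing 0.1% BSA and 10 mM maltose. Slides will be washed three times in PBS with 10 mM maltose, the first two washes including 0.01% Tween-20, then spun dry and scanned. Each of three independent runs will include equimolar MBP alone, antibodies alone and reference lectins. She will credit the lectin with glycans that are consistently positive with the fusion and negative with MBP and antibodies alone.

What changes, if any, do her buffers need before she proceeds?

The maltose is presumably there to occupy MBP, so that the tag cannot bind the array. MBP binds maltose with a dissociation constant near 1 µM, which makes 10 mM about ten thousand times the concentration needed for half occupancy. The fusion itself, assuming a mass of around 60 kDa, is present at only about 0.3 µM. Nearly all the sugar is therefore free, and it is available to the lectin too.

Could that matter? Lectins often bind small sugars weakly, with dissociation constants from tenths of a millimolar to several millimolar. Maltose consists of two glucose units, and some lectins that recognize the mannose core of N-glycans also accept glucose. If hers bound maltose with a constant of 1 mM, only about one site in eleven would remain free. Antibody clustering might preserve binding to the best glycans, but weaker spots could disappear, especially during washes in which maltose hinders rebinding. She could then report a narrow preference for certain branches when the lectin actually binds broadly. We do not know that her lectin binds maltose, but her controls would not reveal it. The negative controls would stay negative, and the reference lectins have different binding sites.

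Now consider what the maltose buys her. MBP recognizes chains of alpha-linked glucose, which mammalian complex-type N-glycans lack. There should be nothing on this array for it to bind, and her equimolar MBP control would expose any surprise.

The other ingredients raise less concern. BSA is not normally glycosylated, so trace glycoprotein contaminants in a 0.1% solution should offer little competition. Tween-20 at 0.01% is a mild wash. Some lectins need calcium, but many mushroom lectins do not, and nothing here points to a metal requirement that would justify replacing PBS.

She should omit maltose from the binding buffer and all three washes, and keep the rest as planned. If the fusion was eluted from amylose resin with maltose, she should also exchange the stock into plain PBS, since even a tenfold dilution could leave 1 mM. We can be confident in this choice without knowing whether maltose inhibits her lectin, because removing it costs her essentially nothing.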